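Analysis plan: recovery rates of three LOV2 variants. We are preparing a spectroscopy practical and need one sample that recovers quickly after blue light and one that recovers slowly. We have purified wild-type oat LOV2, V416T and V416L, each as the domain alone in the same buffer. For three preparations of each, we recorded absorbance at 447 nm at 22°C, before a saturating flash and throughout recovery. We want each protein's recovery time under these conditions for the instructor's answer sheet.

Recovery mutations need extra care when LOV2 controls a fused partner. There they often raise dark activity, and the partner's shutoff may change far less than the domain's recovery. That evidence is limited and varies between labs, so anyone building a fusion should check it beside its parent in light and darkness.

Our samples are isolated domains, and their own recovery is the quantity we want. There is no partner to release, so the standard analysis applies.

1. We will subtract the buffer blank and set time zero at the end of the flash.
2. We will fit each trace to A(t) = A∞ − ΔA·exp(−kt), where A∞ is the recovered absorbance and ΔA is the amount bleached.
3. We will inspect the residuals and confirm that A∞ matches the reading before the flash.
4. We will report the lifetime, 1/k, and the half-time, ln(2)/k, as means and standard deviations across preparations.

These values will go directly onto the answer sheet, together with the buffer and temperature.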